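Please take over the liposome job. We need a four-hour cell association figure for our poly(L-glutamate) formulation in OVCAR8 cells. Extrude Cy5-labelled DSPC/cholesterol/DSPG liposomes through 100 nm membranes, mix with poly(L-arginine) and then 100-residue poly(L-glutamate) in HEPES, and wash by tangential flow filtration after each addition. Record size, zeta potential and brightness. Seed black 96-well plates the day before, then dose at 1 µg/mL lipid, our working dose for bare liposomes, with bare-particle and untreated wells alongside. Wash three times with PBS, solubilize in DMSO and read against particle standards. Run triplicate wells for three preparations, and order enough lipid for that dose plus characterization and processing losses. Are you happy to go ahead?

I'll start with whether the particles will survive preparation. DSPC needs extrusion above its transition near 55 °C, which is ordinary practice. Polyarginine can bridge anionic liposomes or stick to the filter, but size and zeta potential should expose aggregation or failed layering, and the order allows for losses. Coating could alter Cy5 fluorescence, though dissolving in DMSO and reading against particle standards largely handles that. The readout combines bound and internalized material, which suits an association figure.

The dose comes from bare liposomes, so could the coating reduce binding enough to leave too little signal? That can happen when hydrophilic chains are densely anchored by one end, forming a brush that holds the particle away from the cell. Here, however, poly(L-glutamate) is adsorbed onto poly(L-arginine). It should lie in loops and flat segments that present many side chains together, and this format tends to increase association with ovarian cancer cells. A dose that already works for bare particles should therefore give ample signal.

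Stronger binding might bring saturation closer, which would matter if we were estimating affinity. We need only a four-hour figure at a stated dose, and the bare and untreated wells will show both the coating's effect and the margin over background.

I am happy to go ahead as written at 1 µg/mL, with triplicate wells for three preparations, ordering lipid for that dose plus characterization and processing losses.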